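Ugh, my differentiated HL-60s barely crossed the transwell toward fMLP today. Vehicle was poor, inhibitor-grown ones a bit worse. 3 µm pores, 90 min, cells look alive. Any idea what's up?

Since the vehicle cells were poor too, I'd suspect the differentiation or assay conditions, and I wouldn't read anything into the inhibitor difference yet.

My first bet is that the cells aren't very responsive to fMLP. ATRA-differentiated HL-60s often express little of its receptor, FPR1, and early or overgrown DMSO cultures also migrate badly. Use low-passage cells given 1.3% DMSO for five to six days, kept below about a million per mL. CD11b alone won't tell you whether they can sense fMLP.

Next is the fMLP itself. The response is bell-shaped, so too much fails just as a degraded stock does. Dilute a fresh aliquot to 1, 10 and 100 nM, in the lower chamber only.

The third possibility is the membrane. Pores of 3 µm suit primary neutrophils but can be tight for HL-60s, so try 5 µm and two to three hours. Cells can also cross and stick underneath, so if you still have today's inserts, swab the tops and stain the undersides. If they're there, detach them with EDTA before counting next time.

One plate of vehicle cells should separate these. Run the fMLP doses on both pore sizes, with buffer alone and 10% serum as controls. For 24-well inserts, put 200,000 washed cells in 100 µL over 600 µL, using warm HBSS with calcium, magnesium and 0.5% BSA. Check for bubbles under each insert, and put the same number of cells directly into a spare well as your 100% reference.

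Migration toward serum alone points to the fMLP or its receptor, while rescue at 5 µm points to pore size. If nothing moves, check a cytospin and differentiate a fresh thaw, using primary neutrophils to validate the setup if you can get them.

Once vehicle cells migrate several times above background, bring the inhibitor back. Compare cells grown in it and washed with cells treated only during the assay, to separate impaired maturation from a direct effect on movement.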